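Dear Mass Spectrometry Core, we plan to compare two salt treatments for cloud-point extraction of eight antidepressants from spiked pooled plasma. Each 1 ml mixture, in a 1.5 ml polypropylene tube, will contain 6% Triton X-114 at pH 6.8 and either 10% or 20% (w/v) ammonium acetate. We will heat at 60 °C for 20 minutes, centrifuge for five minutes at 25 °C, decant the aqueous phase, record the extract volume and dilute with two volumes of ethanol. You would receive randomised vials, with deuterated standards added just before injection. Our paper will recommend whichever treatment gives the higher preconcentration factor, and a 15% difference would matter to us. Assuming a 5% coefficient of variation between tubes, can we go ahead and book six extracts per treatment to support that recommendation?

The replication is adequate on the stated assumption. With a 5% coefficient of variation and six tubes per treatment, the standard error of the difference is about 2.9%, so a 15% effect is roughly five standard errors.

Triton and residual salt could suppress ionisation unequally, but matched deuterated standards should correct that, and their late addition properly leaves extraction losses visible. Ammonium acetate buffers weakly at pH 6.8, but both mixtures are set to that pH, and any shift on heating is part of the treatment. Ethanol dilutes every extract threefold, so it favours neither. Centrifuging at 25 °C is close to the usual Triton X-114 cloud point of about 23 °C, although salting out should widen that margin.

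The salt also makes the aqueous phase denser, and decanting requires the surfactant phase to stay at the bottom. Typical densities are about 1.02 g/ml for 10% ammonium acetate and 1.04 for 20%, with plasma adding a little. Neat Triton X-114 is only about 1.05, and its hydrated phase may be lighter. At 20% salt, the extract could therefore settle poorly, remain dispersed or float, and there is no chilling step to stiffen it before pouring. Decanting could then discard extract or leave an aqueous remainder in one treatment particularly. That would distort the measured concentration, and recording the volume or adding replicates would not repair it.

The densities are too close to predict the outcome, but close enough to justify an afternoon's check with confidence. Before booking, take two plasma tubes per treatment through the exact heating and spin, with a trace of hydrophobic dye to show where the surfactant collects and whether it survives decanting. If both treatments leave a compact bottom layer, book six each. Otherwise, first switch both to withdrawing the aqueous phase with a fine needle, and book once they separate cleanly.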